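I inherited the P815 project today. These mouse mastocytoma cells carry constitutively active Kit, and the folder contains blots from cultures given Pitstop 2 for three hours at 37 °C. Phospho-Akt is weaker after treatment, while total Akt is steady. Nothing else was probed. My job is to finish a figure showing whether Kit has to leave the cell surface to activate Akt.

Before blaming location, I need to know how much Kit was left. With clathrin blocked, mutant Kit appears to take a raft route and is degraded within about three hours. That alone could weaken Akt phosphorylation.

I will close both entrances by adding 50 µM Pitstop 2 together with 1 µg/mL fresh, light-protected filipin for three hours at 37 °C. Vehicle and each single drug will run alongside. Filipin alone should leave Kit unchanged, but will show whether disturbing cholesterol affects Akt.

My deciding measurement is mature Kit, near 160 kDa, resolved from the 145 kDa precursor and divided by p85. I expect it to drop below vehicle with Pitstop 2 and be preserved with both drugs. Parallel fixed cells must also show Kit at the plasma membrane. Only then will I interpret the ratio of phospho-Akt to total Akt.

Support for this rescue is thin and laboratories' results differ, so these four conditions must establish it in our stock. If it fails, I will titrate filipin while watching membrane integrity.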